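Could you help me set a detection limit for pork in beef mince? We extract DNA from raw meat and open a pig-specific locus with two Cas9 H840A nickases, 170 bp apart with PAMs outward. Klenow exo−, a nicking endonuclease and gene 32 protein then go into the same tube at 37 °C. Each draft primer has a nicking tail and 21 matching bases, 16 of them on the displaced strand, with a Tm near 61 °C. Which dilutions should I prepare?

Lengthen the primers first, or your detection limit may describe a reaction that only copies linearly. Klenow apparently cannot push the far Cas9 off the DNA, so each new strand stops at that protospacer's inner edge. The return primer then has just five bases to pair with, and gene 32 protein loosens even those. Your 61 °C counts 16 bases that have no partner.

Keep each tail and flap-binding segment. Extend the 3′ end into the region between the sites until that overhang, entered alone into a nearest-neighbor calculator, melts above 50 °C. Expect to need 15–25 bases. The cutoff is empirical and the blockage is inferred, so run your draft pair alongside as a check.

Preincubate with loaded Cas9 for 15 minutes, then amplify for 90 minutes with 50 nM of each primer and 8 µM gene 32 protein. Prepare tenfold steps from 10,000 pig genome copies down to one in beef DNA, with beef-only and no-Cas9 controls. Detect with an internal probe, since dimers increase at low input, and add replicates around the lowest consistently positive level.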